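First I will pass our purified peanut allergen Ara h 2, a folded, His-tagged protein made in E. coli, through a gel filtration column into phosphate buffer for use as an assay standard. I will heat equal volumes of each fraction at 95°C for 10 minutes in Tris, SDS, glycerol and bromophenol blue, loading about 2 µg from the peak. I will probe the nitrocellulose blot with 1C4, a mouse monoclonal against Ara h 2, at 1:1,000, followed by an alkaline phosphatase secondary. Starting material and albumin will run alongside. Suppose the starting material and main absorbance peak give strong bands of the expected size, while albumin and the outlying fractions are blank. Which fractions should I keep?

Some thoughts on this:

The blot depends on whether 1C4 can still recognise Ara h 2 after sample preparation. This small protein is held together by four disulfide bonds, and reducing them can destroy epitopes that depend on its fold. Your sample buffer contains no DTT or mercaptoethanol, however, so those bonds should largely survive heating and help the protein regain its shape on the membrane. Some disulfide shuffling is possible at 95°C, but strong bands from both the starting material and the peak show that plenty of epitope remains.

You might next wonder whether the blank fractions conceal protein. They could hold amounts below detection, or misfolded forms that the antibody recognises poorly, and a small protein can partly pass through nitrocellulose. Yet every fraction receives the same treatment, and absorbance independently places the bulk of the material where the bands are. Anything missed is likely to be scarce or unsuitable for a standard, so it would not change your choice.

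Association between molecules is another possibility, since SDS can separate noncovalent aggregates and make them look like monomer. The column has already sorted the protein by its size in solution, though, so large aggregates would elute early, near the void volume. Disulfide-linked oligomers would persist in your nonreducing gel as higher bands. Nothing you describe points to either being the main species in this folded preparation.

Lastly, 2 µg is a generous load for a blot, and alkaline phosphatase keeps producing signal as it develops, so strong bands may saturate or include some nonspecific binding. The blank albumin lane argues against general stickiness, and the expected size and match to the starting material support the identity. Saturation would matter for measuring concentration, but here you only need to locate the protein.

Keep and pool the fractions across the main absorbance peak that give the strong band of the expected size, and leave out the blank outlying fractions. With absorbance and antibody in agreement, I am confident in that choice.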